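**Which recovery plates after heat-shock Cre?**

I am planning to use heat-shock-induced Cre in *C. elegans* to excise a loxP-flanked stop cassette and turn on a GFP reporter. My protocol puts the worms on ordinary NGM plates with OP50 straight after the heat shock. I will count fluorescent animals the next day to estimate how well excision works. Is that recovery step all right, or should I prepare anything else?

**Best answer:** Ordinary plates are right. Recovery food becomes a problem when the induced protein needs a cofactor that you supply in the diet. The silencer Arch is an example: take worms off retinal within 3 hours of heat shock and they show no light-induced paralysis, even if they were raised on it.

You are inducing Cre, which recombines loxP sites without any dietary supplement, and your GFP reporter needs none either. The transfer removes nothing that these proteins require. Put the worms on NGM with OP50 and count them the next day as planned.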